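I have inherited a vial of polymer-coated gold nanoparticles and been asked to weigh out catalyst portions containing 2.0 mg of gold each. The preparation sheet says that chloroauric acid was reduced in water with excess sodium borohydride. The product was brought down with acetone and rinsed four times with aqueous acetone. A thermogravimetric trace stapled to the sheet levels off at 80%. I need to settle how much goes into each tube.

I must measure the gold directly before filling any tubes. I will digest a weighed portion in aqua regia in the fume hood, since nitric acid alone will not dissolve gold, and analyse it by plasma emission spectroscopy. Each tube then gets 2.0 mg divided by the measured gold fraction.

Why not just divide by 0.80? The spent borohydride became sodium borate, which is poorly soluble once acetone is added. Each rinse may have dissolved it only to drop it back onto the particles. Heating drives off its water and leaves the rest in the pan, so 80% is the most gold I could have.

To see what else is there, I will collect an X-ray pattern with copper radiation from 5 to 90° 2θ and inspect the region below gold's first reflection near 38°. I will fit every crystalline phase by Rietveld refinement, watching for sodium chloride too, given the precursor.

If only gold and the hydrated borate tincalconite appear, I can estimate the gold fraction as 0.80 × G/(G + 0.69T). G and T are their refined weight fractions, and 0.69 is the share of tincalconite left after dehydration. This is only a cross-check, because the fit omits polymer and amorphous salt, and strong X-ray absorption can understate the metal. The evidence for this carryover is thin and comes from silver, so I cannot borrow a correction factor.

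Next I will set the assay beside the residue. A match supports a residue of gold alone, while a lower assay means I should request boron and sodium measurements. Weight lost below about 200 °C could be hydrate water, but seeing none would not clear the sample.

If salt is present and the catalysis needs it gone, I will dialyse against water, dry the product and repeat the assay before weighing.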